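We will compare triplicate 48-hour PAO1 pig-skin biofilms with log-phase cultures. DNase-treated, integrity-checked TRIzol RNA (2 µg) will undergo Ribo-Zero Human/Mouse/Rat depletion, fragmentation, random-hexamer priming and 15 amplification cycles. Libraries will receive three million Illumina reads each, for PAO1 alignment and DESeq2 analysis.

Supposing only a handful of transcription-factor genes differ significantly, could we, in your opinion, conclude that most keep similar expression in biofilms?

I first ask what those three million reads will be made of. Random hexamers copy whatever RNA remains after depletion, and the Human/Mouse/Rat kit carries probes against mammalian rRNA. It should remove much of any pig rRNA, but it will leave Pseudomonas 16S and 23S largely intact. Those make up roughly 95% of bacterial RNA, so most bacterial reads will be ribosomal in both groups. Good RNA integrity won't help, and the alignment rate could still look excellent.

Is the remainder enough? If roughly 2 to 5% of reads are bacterial mRNA, I get about 60,000 to 150,000 useful reads per library, and fewer if pig RNA dilutes the biofilm samples. Across about 5,600 genes, that averages some 10 to 30 reads each. Highly expressed genes take a large share, and transcription factors tend to be weakly expressed, so I would expect many to have counts between zero and single digits. Fifteen amplification cycles cannot add information.

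Now I imagine two cases, one where most regulators are unchanged and one where many shift two- or threefold. With triplicates at those counts, DESeq2 could return only a handful of significant genes in either case, mainly abundant ones or those with very large changes. Many others would have wide intervals or be filtered out before receiving an adjusted p-value.

So no, I would not conclude that most keep similar expression, because a short list is what this design would probably produce anyway. I would switch to bacterial rRNA depletion suitable for Pseudomonas, combined with mammalian depletion and applied to both groups, then use a pilot to aim for roughly five to ten million non-ribosomal PAO1 reads per sample. I would call a gene similar only if its fold-change interval fell within a preset margin, and report poorly covered genes as undetermined.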